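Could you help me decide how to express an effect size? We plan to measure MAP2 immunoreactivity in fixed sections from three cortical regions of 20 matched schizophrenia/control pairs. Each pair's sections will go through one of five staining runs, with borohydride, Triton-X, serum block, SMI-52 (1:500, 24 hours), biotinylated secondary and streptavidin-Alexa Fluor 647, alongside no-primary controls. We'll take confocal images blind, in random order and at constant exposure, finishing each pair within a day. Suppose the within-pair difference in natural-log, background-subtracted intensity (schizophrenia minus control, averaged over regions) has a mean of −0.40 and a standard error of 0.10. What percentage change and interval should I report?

A difference in natural logs is the log of a ratio, so exponentiating the mean gives the geometric mean schizophrenia-to-control ratio. Here exp(−0.40) is 0.67, a reduction of 33%. Reading −0.40 directly as 40% would overstate the effect.

Variation in staining efficiency among the five runs could be substantial, but both members of each pair share a run. A factor that multiplies both intensities cancels in their log difference, while background subtraction deals with additive offsets. To create this result, staining would have to be about a third weaker for cases than for their partners within the same runs. Ordinary differences between runs cannot do that, and imaging each pair on one day in random order gives similar protection against instrument drift.

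The interval should be calculated on the log scale and then transformed. With regions averaged within each of 20 pairs, there are 19 degrees of freedom and the 95% t multiplier is 2.093. The limits are −0.40 ± 0.209, or −0.609 and −0.191, which correspond to ratios of 0.54 and 0.83. The slight asymmetry around 0.67 is expected.

The result should be reported as MAP2 immunoreactivity being 33% lower in schizophrenia than in matched controls (95% confidence interval, 17% to 46% lower), averaged across three cortical regions. The geometric mean ratio of 0.67 (0.54 to 0.83; 20 pairs) can be given alongside it.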